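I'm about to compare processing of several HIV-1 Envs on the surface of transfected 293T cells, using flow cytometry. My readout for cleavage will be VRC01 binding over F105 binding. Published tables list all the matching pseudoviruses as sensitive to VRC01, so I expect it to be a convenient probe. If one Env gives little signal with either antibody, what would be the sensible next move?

Most people would first transfect more DNA or swap in b12, assuming that expression or the reagent was at fault. That can miss the explanation. JRCSF reaches the surface of transfected 293T cells in good amounts and acts like an efficiently cleaved Env, yet neither VRC01 nor b12 stains it much. Both neutralize its pseudovirus, so your tables cannot promise a signal. With numerator and denominator near background, a low ratio is no verdict on cleavage.

Leave that Env in your comparison and find out how much is displayed. Use an antibody that binds away from the CD4 binding site, such as 2G12 or PGT121, after checking that the isolate has its epitope. If expression is good, make two comparisons with this marker, one for cleavage-dependent PGT151 and another for non-neutralizing F105. Run JRFL alongside as a cleaved reference.

Robust PGT151 binding with scant F105 binding argues indirectly for cleavage, though how well this carries from JRCSF to other isolates remains open. Let those two comparisons decide where your faint Env belongs.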